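A label has a surface of its own, and can change what its carrier touches. I have been reading two examples.

When two peptide building blocks assemble into fibres, their apparent mixing can change if the dyes on them are exchanged, even with sparse labelling. Each dye probably perturbs its peptide differently. Imaging more fibres cannot remove that bias.

In sensors built from hinged binding proteins, loops that tolerate small dyes can be poor sites for whole fluorescent proteins, probably because the bulk hinders folding or closure. Fusing them to the ends can work better. In both examples, the reporter helps determine the result.

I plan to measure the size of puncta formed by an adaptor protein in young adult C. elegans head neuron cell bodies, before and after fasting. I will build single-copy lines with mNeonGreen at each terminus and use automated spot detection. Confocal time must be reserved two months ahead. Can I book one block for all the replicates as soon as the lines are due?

Both my lines would share one label, like fibres always given the same dye assignment. Replication would preserve any bias. Here that means extra spots, which my software would size as adaptor compartments.

The sensor remedy of choosing a better position doesn't carry over, because mNeonGreen needs no partner to form foci in these neurons. Although monomeric in vitro, it makes largely immobile spots about 0.8 µm across, probably aggregates. Single-copy expression only weakens them. The evidence is slim, so my puncta could still be real.

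I will book a validation session first and build two more lines now: mNeonGreen alone, and the adaptor fused to monomeric EYFP (A206K), a tag that stays diffuse. I will match promoter, expression and age, and compare unsaturated images of fed and fasted animals. The main block goes ahead once puncta survive the swap, are missing with tag alone, and agree with a compartment marker.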